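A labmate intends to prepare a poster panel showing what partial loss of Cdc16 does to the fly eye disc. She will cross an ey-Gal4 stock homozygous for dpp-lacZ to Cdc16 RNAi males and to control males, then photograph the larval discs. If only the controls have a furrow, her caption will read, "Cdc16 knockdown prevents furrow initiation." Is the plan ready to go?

That caption would mistake a progression defect for failed initiation. Cdc16 knockdown discs form a poorly advancing furrow, but lose it altogether when they also carry dpp-lacZ. Controls with the reporter keep theirs, so her crosses cannot expose the problem.

She should use a parent heterozygous for dpp-lacZ and rear knockdown siblings at one temperature where the defect remains partial. Comparing furrow presence and the Elav-positive share of the eye field will show whether carriers fare consistently worse. Revise the cross, and write the caption from the discs without dpp-lacZ.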